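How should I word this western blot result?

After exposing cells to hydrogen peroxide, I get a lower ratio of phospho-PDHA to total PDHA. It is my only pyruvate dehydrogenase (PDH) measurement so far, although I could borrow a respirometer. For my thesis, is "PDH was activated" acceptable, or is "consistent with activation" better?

Use neither, since both point readers toward the less likely outcome. PDH has another off switch on its DLAT subunit, where peroxide reversibly oxidizes three cysteines. That switch can win even when the inhibitory phosphate comes off PDHA, so activity has most likely dropped.

With your present data, say: "Inhibitory phosphorylation of PDHA declined after peroxide exposure. Enzyme activity was not assayed and may have fallen owing to DLAT oxidation."

If you have time for one more experiment, make it a PDH activity assay. Treat equally confluent cultures with peroxide or vehicle, extract mitochondria with phosphatase inhibitors present, and divide each reaction rate by the protein used. Look for DTT or mercaptoethanol in kit buffers, as either could make an inhibited sample appear normal. This check is worth doing because labs report conflicting results, and your cells could behave differently.

Borrow the respirometer only if you can compare runs with and without a glutaminase inhibitor. Otherwise, extra oxygen spent on glutamine could seem to confirm an activation that never happened.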